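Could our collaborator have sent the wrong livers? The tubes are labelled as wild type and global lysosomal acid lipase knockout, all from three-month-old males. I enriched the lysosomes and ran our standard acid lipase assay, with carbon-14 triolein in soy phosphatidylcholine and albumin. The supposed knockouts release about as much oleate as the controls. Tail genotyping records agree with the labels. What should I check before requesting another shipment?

**Best answer:** Acid triolein hydrolysis in liver combines lysosomal acid lipase, which needs negatively charged phospholipids for full activity, with other lipase activity that does not. Correctly labelled knockouts can therefore match controls on phosphatidylcholine alone.

Replace a quarter of that phospholipid, by moles, with phosphatidylinositol, using 45 µM in total. You can also add 17 µM bis(monoacylglycero)phosphate. Controls should now pull ahead. Complete masking is not widely documented, so compare both recipes on your own fractions. Afterwards, keep the original recipe for questions about the remaining lipases.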